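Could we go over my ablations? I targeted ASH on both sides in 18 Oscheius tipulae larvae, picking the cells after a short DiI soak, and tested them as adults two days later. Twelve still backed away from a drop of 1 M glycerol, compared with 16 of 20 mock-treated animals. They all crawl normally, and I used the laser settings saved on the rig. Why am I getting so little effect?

Most likely many of the cells survived. Saved settings may not suit your larvae, and DiI can bleach without the neuron dying. Your 67% versus 80% is well within chance, and normal crawling doesn't tell you whether ASH is gone.

Refill the adults, or the next batch, with 10 µg/ml DiI for two hours alongside mocks:

- If ASH fills on either side, the kill was incomplete, and one survivor can drive avoidance. Check beam alignment, then raise the energy on spare young larvae until the nucleus visibly scars under DIC. Shoot the deeper cell first.
- If a neighbor is missing instead, you misidentified ASH. A short soak may label only part of the set, so stain longer and map the full Oscheius pattern first.
- If both ASHs are gone in responders, other neurons probably contribute. Compare ASH alone with ASH plus ADL, my first candidate.

Run buffer-only drops too, since the drop itself can trigger reversals, and try 0.25 and 0.5 M glycerol, which may expose a partial defect. Score blind, giving each animal about five drops at least two minutes apart and counting reversals within four seconds.

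Keep animals on individual plates so you can match behavior to anatomy, and aim for 15 to 20 confirmed bilateral kills before concluding that ASH is dispensable.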